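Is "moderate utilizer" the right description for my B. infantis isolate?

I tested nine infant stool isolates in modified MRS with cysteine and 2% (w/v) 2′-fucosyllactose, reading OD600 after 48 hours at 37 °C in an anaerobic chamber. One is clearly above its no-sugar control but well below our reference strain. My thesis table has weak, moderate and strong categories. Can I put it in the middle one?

You need to titrate the sugar before choosing a category. B. infantis can yield less on 2% 2′-fucosyllactose than on much lower amounts, and the loss can approach half, enough to make a strong grower look moderate.

Culture your isolate and the reference at 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, with no-sugar and lactose controls. Use the same inoculum and medium strength throughout. Collect curves from three independent cultures and extend them to about 72 hours, since your earlier reading could miss a second growth phase.

Subtract blanks, find the concentration giving the highest final OD, and verify it in another run. Your table should show that peak, the 2% value, the shortfall calculated as 1 − (OD at 2% / peak OD), and whether the category changed.

For rescreening the others, 0.6–0.8% plus a second concentration is a sensible start. That range rests on very limited evidence, so follow your own curves and never simply double old readings. If you cannot repeat the work, give the OD and concentration and state that it may underestimate maximum yield.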